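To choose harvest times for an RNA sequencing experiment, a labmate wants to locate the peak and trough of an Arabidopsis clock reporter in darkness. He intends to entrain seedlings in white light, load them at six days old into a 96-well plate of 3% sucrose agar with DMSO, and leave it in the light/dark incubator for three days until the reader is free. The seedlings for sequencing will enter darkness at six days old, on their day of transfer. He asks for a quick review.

Most people would read harvest times straight off the average fitted curve. Here those times would be about three hours late, because one to three extra light/dark cycles in the wells progressively delay and weaken Arabidopsis rhythms in darkness. Discarding failed fits hides some of the weakening, so he should score them as a relative amplitude error of 1 when judging reliability.

He should resow to match the sequencing seedlings in age and time in the wells, load on the afternoon of day six, record from that dusk, and take his harvest times from that run.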